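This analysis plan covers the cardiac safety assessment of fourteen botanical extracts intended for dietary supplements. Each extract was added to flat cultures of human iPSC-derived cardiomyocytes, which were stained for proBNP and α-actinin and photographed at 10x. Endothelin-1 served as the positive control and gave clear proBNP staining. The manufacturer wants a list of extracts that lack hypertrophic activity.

The only positive control is a very strong one. In these cells, staining can detect endothelin-1 yet miss a two- to fivefold transcript increase, so images will clear no extract.

All fourteen will undergo NPPA and NPPB qPCR after 24 serum-free hours at nontoxic doses, with 10 nM bryostatin-1 added as a moderate control. Expression will be normalized to two reference genes and vehicle across four differentiations. An extract will be listed only if both controls respond and each gene's upper confidence bound lies under a cutoff derived from vehicle variability.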